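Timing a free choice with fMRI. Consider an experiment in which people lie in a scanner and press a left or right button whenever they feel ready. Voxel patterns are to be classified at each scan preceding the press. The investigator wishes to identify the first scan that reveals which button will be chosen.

The first above-chance scan need not mark predictive information. When a slowly relaxing random walk is aligned to the choices it triggers, decoding rises well in advance even if the walk cannot forecast them. Alignment forces the classes apart at the action, and slow dynamics carry that separation backward. The importance of this effect in brain data is still undetermined.

To test prediction, form a window at every scan from data already acquired, label it with the next button, and evaluate the classifier on held-out runs. Neither inclusion nor scoring may depend on time until the press. Compare the result with a no-signal baseline and with the press-aligned curve.

Mutual information between regularly sampled activity and the next choice is a related measure. Computed exactly, it correctly gives zero for the walk. However, its sensitivity to real prediction is unproven, and its need for long recordings probably puts fMRI at a disadvantage.

Reserve the word "prediction" for an every-scan classifier that beats the baseline. Otherwise, report classification and do not date the decision from it.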